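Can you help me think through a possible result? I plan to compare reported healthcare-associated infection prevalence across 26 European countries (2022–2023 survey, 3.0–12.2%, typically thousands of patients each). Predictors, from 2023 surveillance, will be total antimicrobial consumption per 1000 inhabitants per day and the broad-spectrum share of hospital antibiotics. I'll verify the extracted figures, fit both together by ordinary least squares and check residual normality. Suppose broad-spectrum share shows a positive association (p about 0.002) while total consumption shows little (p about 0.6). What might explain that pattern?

It helps to look at what each step does to your numbers. Least squares treats all countries as equally precise, although prevalence comes from counts. At 6% prevalence among 3,000 patients, the sampling error is roughly 0.4 percentage points, against a between-country standard deviation of perhaps 2 points. Even if hospital clustering doubled that error, it would be a modest part of the variance, so unequal precision is unlikely to create one association or hide the other.

The labels do more. Total consumption is roughly 90% community prescribing, divided by the whole population, so it says little about inpatient exposure. Broad-spectrum share describes hospitals, but it records the response to infection as well as selection pressure. Could the association therefore run backwards? With roughly a third of inpatients on antimicrobials, infections affecting 3–12% of patients account for a substantial part of prescribing, so that contribution could be sizeable. It limits the causal claim while leaving the association intact.

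The likeliest explanation is that hospital prescribing mix really does track healthcare-associated infection more closely than a community-dominated total does. Broad-spectrum drugs disrupt protective flora and favour resistant organisms and C. difficile, while hospitals with more infections, more resistance and sicker patients need more of those drugs. Your 26 national observations cannot separate these routes. I would report a country-level association, and read p = 0.6 as little evidence of an additional association with total volume, without concluding that volume is harmless. Hospital-only consumption per patient-day would test that more directly.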